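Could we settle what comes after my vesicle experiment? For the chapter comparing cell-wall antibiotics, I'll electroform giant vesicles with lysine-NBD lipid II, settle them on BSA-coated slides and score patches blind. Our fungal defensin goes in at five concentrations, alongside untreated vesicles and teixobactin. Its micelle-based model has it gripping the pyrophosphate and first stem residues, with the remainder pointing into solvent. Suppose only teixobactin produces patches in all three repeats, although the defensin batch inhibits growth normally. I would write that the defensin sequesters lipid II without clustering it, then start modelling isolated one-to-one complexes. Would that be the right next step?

Teixobactin patches would show that your vesicles contain mobile lipid II and that you can see large assemblies. Normal growth inhibition makes a dead defensin batch unlikely, and five concentrations reduce the chance of missing the useful dose. The NBD sits on the third stem residue, so your model suggests binding could tolerate it, although a micelle model says little about packing between neighboring complexes.

How large must a cluster be before you score it? Assuming roughly 1 mol% lipid II and 0.7 square nanometers per lipid, the targets are already only about 8 nm apart. A 250 nm optical spot then contains around seven hundred per leaflet. If the defensin gathered every one into groups of ten, that spot would hold seventy oligomers with the same total amount of dye. Diffusing at around a square micrometer per second, they would also cross it in tens of milliseconds. Complete oligomerization could therefore leave the vesicle looking uniform. Teixobactin forms long fibrils and unusually large domains, so it doesn't test your sensitivity to small assemblies.

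Could the micelle model justify isolated complexes anyway? A micelle is only a few nanometers across, and excess detergent tends to separate complexes. On a bilayer, that 8 nm spacing within a layer a few nanometers thick puts bound peptide at several millimolar, enough for even weak contacts between defensins to matter. I consider oligomers a serious possibility, and I am confident your images could not exclude them.

So I would hold off on the one-to-one modelling and write that the defensin produced no optically resolvable patches under these conditions. Make the next experiment high-speed atomic force microscopy on supported bilayers with unlabelled lipid II, before and after adding defensin. Match calcium and magnesium to your growth assay, since they could affect assembly on an anionic membrane, and let that result guide the model.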